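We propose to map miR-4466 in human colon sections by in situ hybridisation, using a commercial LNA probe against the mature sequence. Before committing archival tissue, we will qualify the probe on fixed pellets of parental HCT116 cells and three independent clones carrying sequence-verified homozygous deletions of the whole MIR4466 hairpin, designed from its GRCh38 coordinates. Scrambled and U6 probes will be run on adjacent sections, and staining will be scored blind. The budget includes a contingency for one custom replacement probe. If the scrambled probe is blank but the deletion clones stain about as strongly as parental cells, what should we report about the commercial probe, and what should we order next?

Staining that survives a knockout usually means a nonspecific probe, so let me see whether that follows here. Three independent, verified deletions of the whole hairpin make residual expression from that locus very unlikely, and clonal expansion will have diluted any inherited miRNA. A blank scrambled probe argues against background from the detection chemistry, while U6 shows only that RNA is retained and accessible.

The deletion, however, removes one genomic address, whereas the probe recognises a sequence wherever it comes from. Mature miR-4466 is only about 18 nucleotides long and almost entirely G and C. That resembles the GC-rich stretches of ribosomal RNA and its transcribed spacers, and several annotated miRNAs of this kind are probably ribosomal fragments, although results on that origin differ from lab to lab. The ribosomal DNA arrays are poorly represented in GRCh38, so a locus that looks unique there need not be the only source. I suspect that miR-4466 has an identical or nearly identical ribosomal counterpart, though that needs an alignment to confirm.

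If so, the probe could be binding its intended sequence faithfully, within transcripts from hundreds of repeats that your deletion never touched. The high affinity of LNA would also help it tolerate a near match. A replacement against the same short sequence would probably stain the same RNA, with almost no room to shift its position. A probe against the loop would report precursor, which wouldn't give you the mature miRNA map.

I would report that the staining is independent of the MIR4466 locus in HCT116, so the probe is not qualified to map that gene's product, although it has not been shown to be defective. I'm confident of that wording, and moderately confident of the ribosomal explanation. Order no replacement yet, and hold back the archival tissue. First align the mature sequence against the complete ribosomal DNA repeat and T2T-CHM13, then spend the contingency on a northern blot of parental and deleted cells to see whether any discrete, locus-dependent small RNA exists to be mapped.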